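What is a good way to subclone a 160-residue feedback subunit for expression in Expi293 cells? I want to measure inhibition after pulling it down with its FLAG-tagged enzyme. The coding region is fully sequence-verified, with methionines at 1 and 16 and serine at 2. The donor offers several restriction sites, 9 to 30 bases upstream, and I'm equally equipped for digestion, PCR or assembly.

People usually worry about a mutation in the donor gene, but your sequencing has excluded that. What remains open is how much neighbouring DNA accompanies it. A faultless coding sequence can give the wrong protein when its surroundings change, probably because ribosomes start further along, and a pull-down through another subunit may never expose the substitution.

Each of those sites would bring donor bases with it. Should they favour methionine 16, you could recover plenty of complex missing fifteen residues and underestimate feedback, or miss it entirely. Choosing the closest site guarantees nothing, since length alone is not an established cause.

Short remnants can make a truncated subunit the major product, so choose PCR and leave them all behind. Your forward primer needs just a clamp, the destination site, a Kozak element and the first stretch of coding sequence. Keep that serine even if the Kozak consensus tempts you towards alanine, because changing residue two can itself cripple regulation. Prepare a methionine-16 construct too, and sequence both across their junctions. After purification, look for a single band about 1.7 kDa above the deletion, without assuming that the strongest band is the right one. Run that deletion and the enzyme alone in your inhibition assay before accepting a negative result.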